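A hasty reader of a brain-imaging benchmark takes narrow error bars as proof that one cleaning pipeline is best. But the denoiser ICA-AROMA starts randomly, and another start can reverse a close ranking. Error bars made by resampling participants from one run leave out that variation.

Vaccine comparisons have a similar blind spot. Antibody potency can differ between rabbit cohorts given an identical vaccine, and nobody knows why. Reassaying stored samples may confirm the old value without showing what fresh animals would give. In both fields, something influential stays frozen during the checking.

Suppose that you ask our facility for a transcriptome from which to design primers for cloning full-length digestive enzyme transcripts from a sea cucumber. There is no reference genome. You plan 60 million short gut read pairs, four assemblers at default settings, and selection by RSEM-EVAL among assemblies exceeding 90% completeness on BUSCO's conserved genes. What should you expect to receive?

Your two criteria ask much the same question, and checks that share a viewpoint can agree while missing the same faults. The emphasis on completeness is your single random start, or your single cohort. Unlike a random start, however, it pushes in a known direction. RSEM-EVAL's size penalty does not reliably exclude duplication or misassembly, and a BUSCO threshold also admits redundancy. You may receive a gene-rich but swollen assembly, and order primers for transcripts that don't exist.

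Picking the score can amount to picking the assembler, since TransRate can rank them almost in reverse. Other labs' experience is mixed, so request both scores on identical reads and compare. Because false transcripts are costly for cloning, give TransRate extra weight. It tolerates fragments, so also count proteins covered nearly end to end by one contig, and compare duplicated BUSCOs. Before ordering primers, inspect any contig matching unrelated proteins, since even TransRate's favorite can contain false joins.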